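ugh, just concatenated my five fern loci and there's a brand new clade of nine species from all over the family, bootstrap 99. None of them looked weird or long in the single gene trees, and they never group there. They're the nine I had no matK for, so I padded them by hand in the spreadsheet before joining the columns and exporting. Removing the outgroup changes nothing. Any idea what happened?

Your padding is almost certainly being read as shared data. My first bet is that it's a different length from the aligned matK block, which shifts every downstream locus in those nine and gives them hundreds of false shared changes. Some editors and exporters even out the row ends, so you get no error.

Open the exact file you analysed in AliView and look at the start of the locus after matK. If the nine are offset from everyone else, that's it. The padding must match the alignment length, including gaps.

If they line up, or matK comes last, look at the filler itself. It should contain only question marks, Ns or gaps. Repeated "NA" supplies real adenines, and a stray fill-down can give all nine the same matK sequence.

Either way, rebuild from the five original alignments with AMAS or SequenceMatrix, or give IQ-TREE the folder with -p. These handle absent taxa for you. Make sure the species names match exactly across files, regenerate the partition boundaries, and check that the total length equals the sum of the five. You can keep all nine species.

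Should the clade survive that, run the other four loci without matK. If it disappears only then, suspect the uneven coverage, and use a partitioned model with linked branch lengths or report the four-locus tree.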